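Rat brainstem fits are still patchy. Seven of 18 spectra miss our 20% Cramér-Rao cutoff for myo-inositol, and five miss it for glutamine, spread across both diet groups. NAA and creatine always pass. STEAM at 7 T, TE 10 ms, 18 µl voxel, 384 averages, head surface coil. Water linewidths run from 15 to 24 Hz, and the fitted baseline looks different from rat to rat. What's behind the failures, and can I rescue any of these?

Most likely it's marginal signal-to-noise and broad lines, since the brainstem is far from your coil, with an unstable baseline adding uncertainty. Some should be rescuable. Plot the bounds against linewidth and signal-to-noise. If neither explains the failures, suspect the baseline.

1. If you saved individual transients, correct frequency and phase, and discard corrupted ones before averaging.
2. Refit all 18 with a measured macromolecule spectrum and a stiffer baseline, checking for lipid contamination.
3. Where glutamine remains inseparable, report glutamate plus glutamine for all rats.
4. Next time, centre the coil over the brainstem, gate to respiration, and shim towards 15 Hz or better, keeping the voxel clear of bone.

I'd also replace the 20% cutoff with absolute bounds and linewidth criteria, because it preferentially discards low concentrations and can bias your diet comparison.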